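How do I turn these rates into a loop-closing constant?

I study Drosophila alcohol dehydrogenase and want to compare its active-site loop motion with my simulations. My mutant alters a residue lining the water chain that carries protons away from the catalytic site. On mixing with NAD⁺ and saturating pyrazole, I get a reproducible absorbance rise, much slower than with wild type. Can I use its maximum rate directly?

What catches my eye is that you altered the proton exit route and chose a ligand that must give up a proton. Your absorbance reports the finished pyrazole adduct. Forming it from bound pyrazole is first-order, so it could remain the bottleneck however much you add.

Switch to tryptophan fluorescence (excite at 295 nm, detect at 320–340 nm) and, above all, compare ligands with different chemistry. Try trifluoroethanol, which makes no adduct, and an already ionized carboxylate. Those choices come from limited work on the zinc-containing liver enzyme. Yours belongs to another family, so verify binding and a closure-sensitive signal first.

For each ligand, vary it and NAD⁺ and extrapolate to saturation in both proteins. Assuming the loop closes first, its rate constants cannot change with the ligand. If only pyrazole makes the mutant look very slow, suspect its chemistry.

Get your simulation benchmark by globally fitting the fastest ligand's traces to the full mechanism. Treat it as model-dependent, because trapping may still contribute.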